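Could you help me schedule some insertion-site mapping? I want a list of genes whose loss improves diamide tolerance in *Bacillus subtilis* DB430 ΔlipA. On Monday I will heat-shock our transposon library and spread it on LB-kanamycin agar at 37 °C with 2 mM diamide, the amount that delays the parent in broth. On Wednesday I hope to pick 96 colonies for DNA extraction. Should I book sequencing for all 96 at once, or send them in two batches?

Hold the booking, because those plates will give you nothing to sequence on Wednesday. This library, once heat-shocked, forms no colonies within 40 hours on that agar even at 400 µM, although the unshocked parent recovers from five times as much in broth.

Spend Monday setting the plate dose. Pour fresh LB-kanamycin agar with 0, 100, 200 and 400 µM diamide, and spread the heat-shocked library at your full screening inoculum. Look at 16, 24 and 40 hours. Expect single colonies near 200 µM and poorly tolerant satellites at half that. Run the full selection at whichever dose gives sparse, discrete colonies.

Most picks will be no better than the parent in broth, so retest them before paying for mapping. Add 10 µL of each overnight culture to 200 µL of LB with 2 mM diamide, and follow growth for 30 hours beside three parental wells. Keep clones that reach OD600 0.5 more than one standard deviation ahead of the parental mean. Book sequencing for that shortlist, then confirm the genes with clean deletions.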